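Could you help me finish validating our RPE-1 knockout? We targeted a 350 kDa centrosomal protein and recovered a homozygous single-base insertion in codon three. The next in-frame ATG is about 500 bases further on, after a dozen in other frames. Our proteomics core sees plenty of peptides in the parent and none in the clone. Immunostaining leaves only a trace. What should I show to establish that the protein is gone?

Results like yours can arise when the edited message escapes decay and some ribosomes start further downstream, even beyond a dozen out-of-frame ATGs. The product may be too scarce for discovery proteomics yet visible to an antibody. It could reach roughly 10% of normal, though that figure comes from one protein and the mechanism is inferred.

Begin with qRT-PCR, since plentiful mRNA leaves translation possible. Map which epitopes and domains would survive. The product would be only about 18 kDa smaller and could look full length on a blot. Then see whether a second antibody finds the trace at centrosomes.

Put most of your effort into a separate whole-gene deletion, with the locus verified and the transcript absent. Stain it beside the parent and your clone, adding overexposed views of the centrosomes. From unsaturated means, calculate (clone − deletion)/(parent − deletion). A reproducible excess over the deletion indicates residual protein, whereas a match across replicates justifies calling the trace background.

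For now, subtract only a no-primary control and describe expression as strongly reduced.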